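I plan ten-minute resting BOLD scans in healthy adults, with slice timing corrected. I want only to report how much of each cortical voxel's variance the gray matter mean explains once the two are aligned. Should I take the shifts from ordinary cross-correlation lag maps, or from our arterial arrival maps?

Slice order could create artificial offsets, but you are correcting for it. More interesting is that you're timing a signal through a slow responder, which adds its own delay wherever it sits. Cortical lags probably reflect local hemodynamic response timing more than blood travel. A synchronous trigger can produce a similar pattern, and individual networks can carry it even after global signal removal. Labs disagree on this, so check it if you ever assign the lags a cause.

Your question assigns none. The shift that best aligns two time courses is the same whatever produced it.

Use the ordinary lag maps. Filter to 0.01–0.1 Hz, upsample to about 0.2 seconds, and find each voxel's peak correlation with the gray matter mean within ±6 seconds. Apply your usual significance threshold, and report the variance explained at that shift.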